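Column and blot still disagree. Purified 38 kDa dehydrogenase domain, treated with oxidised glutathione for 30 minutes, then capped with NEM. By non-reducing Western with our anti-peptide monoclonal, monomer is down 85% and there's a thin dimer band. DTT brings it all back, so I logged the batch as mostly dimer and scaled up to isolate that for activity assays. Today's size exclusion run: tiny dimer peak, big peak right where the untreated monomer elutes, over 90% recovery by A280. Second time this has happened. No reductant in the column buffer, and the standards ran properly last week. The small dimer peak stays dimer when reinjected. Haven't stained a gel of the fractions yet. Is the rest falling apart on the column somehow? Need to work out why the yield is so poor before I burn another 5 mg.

The column is probably right, and most of your protein never dimerised. The isolated dimer survives reinjection, recovery is high, and the blot only ever showed a thin dimer band. My bet is that glutathionylation or an intramolecular disulfide hides the monoclonal's epitope on the monomer, and DTT restores it.

Before using another 5 mg:

1. Coomassie-stain about 2 µg each of untreated protein, column load and both peaks, with and without DTT. A strong non-reduced monomer that blots weakly confirms masking. Estimate dimer yield from the stain or A280 from now on.
2. Get an intact mass on the monomer peak. Each glutathione adds 305 Da and each NEM 125 Da, while an internal disulfide removes 2 Da and two NEM sites. Check the antibody's peptide for cysteines in or near it, too.
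3. Screen dimerisation in 20 to 50 µg portions of freshly reduced, desalted protein. Try higher protein concentration and less oxidised glutathione, since an excess caps the thiols needed for pairing. Compare air oxidation at pH 8 over several hours to overnight, adding NEM only at the end.

If yield stays low, activate half the protein with DTNB, desalt and mix with the reduced half. Keep today's monomer as an activity control, but include an NEM-only sample, because capping alone can inactivate a dehydrogenase.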